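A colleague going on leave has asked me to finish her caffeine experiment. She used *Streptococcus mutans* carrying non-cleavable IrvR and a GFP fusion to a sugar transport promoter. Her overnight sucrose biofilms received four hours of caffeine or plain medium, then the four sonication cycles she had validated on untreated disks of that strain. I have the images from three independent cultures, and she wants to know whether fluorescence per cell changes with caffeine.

Before measuring, I should consider whether free cells represent both groups fairly. With a normal stress pathway, I would doubt it. Caffeine induces GbpC, which is thought to crosslink cells to matrix glucans, and a routine worked out on controls leaves much of a treated biofilm in chunks. Measuring only the loose cells could miss the strongest responders. I would then need new samples, all sonicated long enough for the most cohesive group.

Her strain carries non-cleavable IrvR, though. That blocks the route by which caffeine toughens biofilms, and these mutants disperse normally after exposure. Mitomycin C would need separate thought because it acts through RecA, but she used only caffeine. Her four cycles stand, and I can use the images I have.

I'll segment single cells and pairs in transmitted light, subtract the local background from their mean GFP intensity, and take a median for each biofilm. Then I'll compare caffeine with control within each culture and report the fold change, counting the three cultures as my replicates.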